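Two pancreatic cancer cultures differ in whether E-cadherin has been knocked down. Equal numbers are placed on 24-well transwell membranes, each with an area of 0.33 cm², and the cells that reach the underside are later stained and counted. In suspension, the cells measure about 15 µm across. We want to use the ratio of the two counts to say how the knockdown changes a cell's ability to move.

As a rough model, write the count as M = N × f × p. Here N is the number seeded, f is the fraction not held back by neighbours, and p is a free cell's chance of crossing in the time allowed. With equal seeding:

M(knockdown) ÷ M(control) = (ratio of f) × (ratio of p).

Only the last factor describes motility. If the lines differ in stickiness, the first can outweigh it and reverse the answer. We therefore need f near one in both.

Contact depends on coverage, which is N × footprint ÷ membrane area. With a footprint of about 180 µm², 2 × 10⁵ cells fill the membrane, whereas 2 × 10⁴ cover a tenth. Waiting allows further contacts.

It follows that we should seed about 2 × 10⁴ and fix at the earliest countable time, checking before swabbing that both lines remain mostly single. Low counts call for whole-membrane counting and extra inserts.

Running 2 × 10⁵ for the same duration tests the crowding effect. Similar ratios make it unlikely. If they differ, report both and use the sparse ratio for individual motility.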